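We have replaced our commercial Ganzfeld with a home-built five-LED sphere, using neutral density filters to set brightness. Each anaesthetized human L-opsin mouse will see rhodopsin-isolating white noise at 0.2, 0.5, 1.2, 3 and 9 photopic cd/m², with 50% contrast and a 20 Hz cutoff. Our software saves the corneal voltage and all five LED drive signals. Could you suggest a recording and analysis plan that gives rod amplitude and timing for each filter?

Build the analysis around sorting waveforms by polarity. At 3 and 9 cd/m², the rhodopsin response may resemble a cone response turned over, positive near 15 ms and negative near 40 ms, and nearly as big as the L-opsin response. A peak finder would label that inverted P1 as rod N1 and return believable numbers. Changing stimulators does not remove this risk.

1. Measure the LED spectra through each filter and calculate the isolating settings.
2. With pupils dilated, record rhodopsin and L-opsin stimuli twice per filter, at matched mean chromaticity and similar contrast. Add a steady-light recording.
3. Convert the drive signals into the targeted pigment's excitation and cross-correlate the voltage with that. A single LED can move opposite to the excitation and reverse your result. Treat the steady recording identically to estimate noise.
4. Correlate the repeats point by point. Be cautious near 3 cd/m², where agreement may be very poor.
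5. Classify every rhodopsin trace that rises above noise. Compute signed r against the 0.2 cd/m² response and against the negated L-opsin response for that filter, then confirm the better positive match by overlay. Avoid r², which scores mirror images equally.
6. Admit only normal rod shapes to your curves. Look for N1 around 32 ms, P1 around 60 ms and N2 at 105 to 140 ms, with N2 shrinking steeply as light increases.
7. Use the first 6 ms as baseline for N1 and N2. Measure P1 from N1, and time everything from zero lag.
8. Give inverted traces their own panel, unflipped, and never enter them as zeros.

Reversal alone would not show that your sphere is miscalibrated, since a small silencing error is unlikely to yield such a large signal. However, the mechanism is unproven, and errors in assumed pigment spectra or pre-retinal filtering remain possible. Results elsewhere are mixed, so use your first animals to see whether and where it happens.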